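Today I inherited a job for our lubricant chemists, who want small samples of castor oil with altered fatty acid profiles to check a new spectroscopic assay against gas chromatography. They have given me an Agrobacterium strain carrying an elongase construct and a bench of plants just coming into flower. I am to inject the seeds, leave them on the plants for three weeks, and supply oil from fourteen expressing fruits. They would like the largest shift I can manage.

My instinct is to inject early, before ordinary oil builds up. But seeds treated 20 to 30 days after pollination would almost all die before I could extract anything. I will aim for day 40, when oil is being made fastest, and accept a smaller shift. Even with dilute bacteria and a vent hole, I should count on only about four in ten surviving. That means 14 ÷ 0.4 = 35 fruits, plus more for those that fail to express. The timing is thinly supported, so I will dissect spares to check their stage.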